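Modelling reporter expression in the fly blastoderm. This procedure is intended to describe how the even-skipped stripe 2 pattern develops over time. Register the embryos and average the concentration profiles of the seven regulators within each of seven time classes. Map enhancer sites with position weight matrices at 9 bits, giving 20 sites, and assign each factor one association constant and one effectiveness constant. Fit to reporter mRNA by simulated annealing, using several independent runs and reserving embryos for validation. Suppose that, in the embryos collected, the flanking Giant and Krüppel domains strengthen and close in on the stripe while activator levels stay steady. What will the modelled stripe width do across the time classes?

Because your binding and effectiveness constants are fixed across time, any change in the modelled stripe has to come from the regulator profiles. Giant sets the anterior border and Krüppel the posterior one. As they strengthen and approach, their sites become occupied further into the stripe, while steady activators provide no compensation.

One possible problem is that the 9-bit cutoff drops weak repressor sites. To abolish the trend, it would have to remove essentially all effective input from a repressor. That is unlikely, since this enhancer has good sites for both, and the fitted effectiveness constants can absorb some omissions. Averaging could also blur the borders, but after registration the residual error should be roughly a nucleus and would mainly soften the edges. Finally, persistent reporter mRNA could lag behind transcription, affecting the fitted timing and strength of repression without reversing its direction.

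The modelled stripe should narrow across the seven classes, with its anterior border moving posteriorly and its posterior border moving anteriorly, probably sharpening as it does so. The two sides need not move equally, and the peak may fall late if the repressors reach the centre. Independent annealing runs should agree on that narrowing even where their parameters differ.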